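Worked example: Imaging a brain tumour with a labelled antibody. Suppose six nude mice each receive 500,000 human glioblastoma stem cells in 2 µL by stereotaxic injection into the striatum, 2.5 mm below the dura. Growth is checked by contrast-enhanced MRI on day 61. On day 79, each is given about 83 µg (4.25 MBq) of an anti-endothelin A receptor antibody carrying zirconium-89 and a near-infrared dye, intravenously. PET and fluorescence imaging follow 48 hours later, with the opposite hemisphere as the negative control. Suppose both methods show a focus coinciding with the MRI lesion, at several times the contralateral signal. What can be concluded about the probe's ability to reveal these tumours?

Let's list what the implanted side has that the opposite hemisphere lacks. Besides tumour cells, it has a needle track and tumour-altered blood vessels, and taking a ratio cancels neither.

Could the needle injury let antibody in? To explain our focus, the track would have to remain substantially leaky 79 days after a 2 µL injection. The barrier generally reseals over days to a few weeks after such a small wound. We would also expect any residue to be a thin line, whereas our signal coincides with the MRI lesion. That makes injury an unlikely explanation.

The tumour's vessels matter more. If the lesion enhances on MRI, its barrier is permeable, while the opposite hemisphere excludes nearly all IgG. Even an irrelevant antibody could therefore give several times that low background at 48 hours. Agreement between PET and fluorescence doesn't separate leakage from binding, because both labels ride on the same molecule. This could account for much of the uptake, but it limits what we say about mechanism, since antibody that leaks into a tumour still marks that tumour.

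So we can conclude that the probe reveals these established xenografts by both PET and fluorescence at 48 hours. We haven't shown that the contrast depends on endothelin A receptor binding, or that the probe finds infiltrating cells behind an intact barrier. To claim receptor targeting, we would compare it with an identically labelled isotype control at the same dose in similarly sized tumours.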